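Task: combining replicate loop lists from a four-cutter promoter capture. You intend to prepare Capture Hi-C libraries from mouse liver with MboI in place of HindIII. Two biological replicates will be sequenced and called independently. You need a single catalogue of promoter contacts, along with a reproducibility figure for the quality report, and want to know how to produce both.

What to expect: With MboI, as with HindIII, good replicates often place peaks on neighbouring fragments. A plain intersection drops those calls and makes reproducibility look too low. The caller also matters, and one that agrees more does not necessarily find better loops.

Procedure:

1. Pair each call with the closest call sharing its bait in the second library.
2. Score agreement by fragment ID, within 2.5 kb and within 20 kb. Do not treat ChiCMaxima's zero distance as exact, since it includes adjacent fragments.
3. Check the benefit locally, because it varies between labs. Randomise one list, retaining each bait's call count and the distribution of distances from baits, then rescore.
4. Take the calls with no exact partner and compare the proportion rescued in the real and randomised lists.

Recovery will be partial, and a 20 kb match cannot resolve enhancers a few kilobases apart, however small the fragments.

Action: Report exact and windowed agreement together. If the rescued proportions are similar, catalogue exact matches. If the real proportion is far higher, catalogue calls supported in both libraries within the narrowest window that preserves most of that advantage.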